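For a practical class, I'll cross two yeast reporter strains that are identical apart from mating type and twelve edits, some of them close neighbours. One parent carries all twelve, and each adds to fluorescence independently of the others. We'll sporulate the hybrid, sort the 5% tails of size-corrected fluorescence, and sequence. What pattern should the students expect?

With one meiosis, nearby edits will usually travel together, and the sorter will act on their combined effect. In crosses between wild strains, that can hide loci, probably because raising and lowering alleles sit side by side. Unselected intercrossing may then uncover more than extra sorting does, although labs differ and anyone mapping such a cross should check the gain.

Cancellation, however, requires neighbours from the same parent to push in opposite directions. All your edits come from one parent and all increase fluorescence, with no background variation to oppose them. Linkage can only make them reinforce one another.

Expect the edited parent's alleles to be enriched in the bright pool and depleted in the dim one, with clustered edits shifting together and weak, isolated ones shifting least. Sporulate once, sort and sequence as planned.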